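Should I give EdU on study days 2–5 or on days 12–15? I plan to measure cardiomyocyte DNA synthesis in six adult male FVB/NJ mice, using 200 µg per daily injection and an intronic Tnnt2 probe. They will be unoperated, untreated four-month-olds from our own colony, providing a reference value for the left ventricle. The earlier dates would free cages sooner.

Best answer: This resembles a case where looking too soon makes a late response seem missing. After permanent coronary ligation in this strain, cardiomyocyte labelling takes until about days 12–15 to peak, and the first week gives only around a tenth as much or less.

A lag needs an event to lag behind, however. Your mice get no injury or treatment, so day zero is just a calendar entry, and waiting ten days would sample the same resting state.

Take days 2–5, inject intraperitoneally, and harvest on day 7. Expect almost no labelled cardiomyocytes, as is normal for healthy adults, and report the positive and total counts for each animal.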